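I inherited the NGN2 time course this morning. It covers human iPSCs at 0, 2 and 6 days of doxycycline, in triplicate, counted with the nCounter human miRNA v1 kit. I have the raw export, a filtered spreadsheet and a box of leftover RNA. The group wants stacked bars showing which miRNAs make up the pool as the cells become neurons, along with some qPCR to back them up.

Ordinarily I would plot the filtered counts and confirm the biggest movers, but that only tests miRNAs the panel has already seen. These neurons should be rich in miR-124, which v1 can miss. If a missing species made up half the pool, every segment I drew would be twice its proper height.

So I will list the miRNAs I expect at each stage and look for them in the raw export. miR-124 goes on the qPCR plate regardless, since the evidence for this gap is thin and my own RNA can settle it. I will add miR-302a and miR-96 as anchors, provided they stay well above background, and check that their fold changes agree between platforms.

If miR-124 was missed, each sample gets one estimate per anchor: positive-control-normalized anchor counts × 2^(anchor Cq − miR-124 Cq). Their mean replaces the failed reading, and then I redo every total, share and rank.

I will mark that segment as qPCR-derived, give the spread between anchors and see whether either alone changes the order. Without synthetic standards, my percentages remain approximate.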